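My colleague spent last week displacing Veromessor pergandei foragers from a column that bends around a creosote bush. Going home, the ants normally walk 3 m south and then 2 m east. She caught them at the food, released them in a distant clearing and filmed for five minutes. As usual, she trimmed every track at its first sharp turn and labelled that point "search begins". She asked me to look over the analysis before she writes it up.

The trimmed portions need to be restored, because they show what the turn means. An ant from a bent column can change to the next leg's bearing with no pheromone underfoot and nothing familiar in sight. Her labels could therefore be a whole segment early.

She should divide the full tracks wherever direction changes by more than 60° for at least 20 cm, measuring each segment's heading from its own start. For each successive segment, she should calculate Rayleigh's Z = nr², where n is the number of ants and r is the mean resultant length. Where headings cluster, she should compare their mean's 95% confidence interval with east and with the directions to the release point and the fictive bend and nest. Eastward second segments would support retracing, and search would plausibly begin where headings later scatter.

She should not reject turns for falling short of 3 m, since switching can come at about 40–80% of that distance. The published basis is only a few colonies, so until she has checked her headings, "reorientation" is the safer label.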